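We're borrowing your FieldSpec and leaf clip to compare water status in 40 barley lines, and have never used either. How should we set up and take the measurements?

Use the clip's own lamp and measure attached leaves against its black background. Switch on the spectrometer an hour ahead, and the lamp at least 15 minutes ahead. Seat the fiber fully in the probe, and never kink or pull it, because it breaks easily. In RS3, close the clip on its clean white disc, optimize, and take a white reference, which should give a flat line at 1.0. Average about 25 scans for references and 10 for leaves. Repeat the reference every 10 to 15 minutes, and reoptimize first if you get a saturation warning.

Choose the same leaf on every plant, such as the flag leaf or youngest fully expanded one, and clip the dry upper surface halfway along. Trace twisted blades from the base to find that face, because in wheat the underside can read wetter on water indices, and barley may do the same. Save within a few seconds, since the lamp heats the leaf. Barley may not fill the window, so check beforehand. If necessary, use a matte black mask with a narrower opening for both leaves and references.

Aim for five leaves per plot, with at least three replicate plots or six pots per line. Work block by block in random order, between about 11:00 and 14:00, so that time of day doesn't masquerade as a line difference. Allow about a minute per leaf, and log file numbers and growth stage as you go.

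Start with (R860 − R1600)/(R860 + R1600) and NDWI, (R860 − R1240)/(R860 + R1240). The water index, R900/R970, can be too weak on single leaves. All mainly reflect water per leaf area, so thicker leaves can look wetter. Comparing each line with its own watered control helps. Also measure relative water content on 30 to 50 scanned leaves spanning wet to dry, using fresh, overnight turgid and oven dry weights. If you need water potential, use a pressure chamber.

Practice on ten spare leaves the day before, scanning both faces to see how much they differ, and export the files. Healthy leaves should show roughly 0.4 to 0.5 reflectance in the near infrared, with deep dips at 1450 and 1940 nm.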